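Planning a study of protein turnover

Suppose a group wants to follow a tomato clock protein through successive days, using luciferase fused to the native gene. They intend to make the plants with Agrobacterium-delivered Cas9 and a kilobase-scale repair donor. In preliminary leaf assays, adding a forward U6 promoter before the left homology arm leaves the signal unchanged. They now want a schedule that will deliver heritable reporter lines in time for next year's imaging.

The greatest threat to such a schedule is a round of regeneration that yields no knock-in. It is tempting to drop the apparently useless promoter and begin, but promoterless donors can work so rarely that months of culture produce nothing. Switching to a polymerase II promoter is also premature. The purpose of donor transcription is to open the duplex, which a short transcript may accomplish, and U6 can help with inserts of around 2 kb.

The variable to examine first is placement. U6 can be ineffective at the left end yet improve knock-in roughly fourfold when it reads backward from the right. The schedule should therefore have four stages.

In the first, assemble three otherwise identical donors: one without a promoter, one with forward U6 outside the left arm, and one with reverse U6 outside the right arm. Bracket each entire module with guide sites so that it can leave the T-DNA.

In the second, infiltrate leaves while holding nuclease and guides constant. Use an in-frame reporter containing an intron, and express activity after two days as a ratio to the promoterless donor. Select the best design from at least three independent experiments, or default to right-end reverse U6 if screening is impractical. Staggered cutting by vCas9 can add efficiency, as can tethering a donor flanked by piggyBac repeats to integration-defective transposase on the C-terminus of Cas9. The combined benefit is smaller than the product of the separate gains.

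In the third, regenerate ln(0.05)/ln(1−p) plants for a 95% chance of an event at frequency p. Assuming 2% gives about 150 plants.

In the fourth, sequence both junctions from beyond the arms, establish that the insert is complete, and allow a generation to check segregation. Imaging follows this stage.

The evidence favoring the right end is limited, so the leaf comparison should govern the choice in tomato. Showing that transcription causes any gain would also require an inactive-promoter control.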